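Can two different methods make the same mistake? In fruit flies, RNA interference and gene cutting in body cells can both produce immobile adults, although inherited mutants lacking the gene move normally. Possibly two separate artifacts converge on sickness. An outcome with many causes makes weak confirmation, however many methods reach it.

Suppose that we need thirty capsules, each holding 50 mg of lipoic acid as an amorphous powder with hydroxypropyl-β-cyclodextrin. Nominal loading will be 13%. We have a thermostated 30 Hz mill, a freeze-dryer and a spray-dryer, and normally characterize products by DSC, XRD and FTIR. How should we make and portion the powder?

These tests likewise converge on an outcome that can be reached in several ways.

| Flies | Powder |
|---|---|
| Immobility | Lost crystal signatures |
| Incidental harm | Drug destroyed in processing |
| Inherited mutant | Assay of intact drug |

Unlike the fly reagents, the instruments cause no damage themselves. They can miss damage done earlier, leaving capsules understrength, so the preparation matters too.

Even brief, cooled milling can lose about 40% of lipoic acid, probably through impact heat and shear, while appearing to give a complex. Start with a drying route instead, dissolving 1 g of solids in 50 mL of water at 40 °C, cyclodextrin first. Compare spray-dried and freeze-dried recovery by HPLC before reading the traces. Divide 50 mg by measured loading to set the fill, which is about 385 mg only at full recovery.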